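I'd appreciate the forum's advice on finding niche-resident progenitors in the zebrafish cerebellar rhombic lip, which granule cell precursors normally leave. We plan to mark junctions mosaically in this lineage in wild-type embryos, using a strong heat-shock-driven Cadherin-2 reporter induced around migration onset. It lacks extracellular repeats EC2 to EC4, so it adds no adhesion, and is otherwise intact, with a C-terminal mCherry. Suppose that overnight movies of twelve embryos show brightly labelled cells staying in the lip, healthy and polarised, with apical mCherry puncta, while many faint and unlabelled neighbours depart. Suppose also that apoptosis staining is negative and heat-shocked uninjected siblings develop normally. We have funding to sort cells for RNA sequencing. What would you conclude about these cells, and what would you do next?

Calling these cells resident progenitors depends on the label only watching them, yet staying goes with carrying the most label. So consider whether the reporter could be holding them there.

It adds no adhesion, but it keeps EC1, the membrane anchor and the cytoplasmic tail. That tail binds beta-catenin and p120, so a large dose could compete with endogenous Cadherin-2 for its partners. Adhesion-defective cadherins with intact tails are well known as dominant negatives. I am also drawing on background knowledge that zebrafish granule precursors need Cadherin-2 to migrate coherently in chains. Bright cells would then stall while faint neighbours left, exactly as in your movies.

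Do your controls argue against that? Negative apoptosis staining excludes dying cells, but a stalled cell can be perfectly alive. The uninjected siblings clear the heat shock, but never made the protein. Apical puncta show that the reporter reaches junctions, which is where it would interfere, and a cell can retain apical polarity while failing to organise a migratory front.

The best case for your reading is that true residents divide slowly and so stay bright, while departing cells dilute the label. That is possible, and the lip certainly contains progenitors. However, one night allows few divisions, and dilution would not make this construct harmless. Interference explains the dose relationship directly from the way the protein was built.

Sequencing would not separate these accounts, because cells trapped in the lip might keep a progenitor profile simply by remaining there. You could get a convincing list of niche genes from an artefact.

I think these are most likely ordinary precursors stalled by the reporter, although that remains unproven, and I would hold the sequencing money. Repeat the mosaic movies with membrane mCherry under the same promoter and heat shock, alongside your present construct, and score departure against brightness measured before cells begin leaving. If only the cadherin construct makes bright cells stay, you have a migration defect. If a comparable population stays with the neutral label, those are the cells worth sorting.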